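Seeing small tumours in mice, a hasty reader might blame poor injections. But B16F10 melanoma cells can be alive, correctly delivered and still grow badly, because they were overcrowded in their flask beforehand. They have probably moved towards a more mature state that divides slowly.

Dose can be as deceptive as viability. The metabolic inhibitor azide slows particles within yeast far more when added straight to a growing culture than after a sugar-free wash. Stronger acidification inside the cells probably explains the difference.

The recipe for a test, then, describes only part of what the cells have experienced.

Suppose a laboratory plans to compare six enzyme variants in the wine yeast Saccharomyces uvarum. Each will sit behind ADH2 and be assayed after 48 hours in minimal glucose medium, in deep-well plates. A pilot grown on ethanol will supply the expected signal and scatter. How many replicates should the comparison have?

The pilot and the experiment arrive at the same food by different routes, and cells can retain the effects of the route. Running out of glucose is the counterpart of the crowding or the wash. If it depresses expression, the calculated number will probably be too small, and useful variants will vanish into background.

In baker's yeast, ADH2 is some thirtyfold weaker after glucose exhaustion in minimal medium than on ethanol alone. SSA1 and HXT7 climb across that transition, peaking around 48 and 24 hours. The wine yeast needs its own check. Follow GFP from all three in the intended plates and medium, against a GFP-free strain, with SSA1 the favourite for this harvest. Then pilot the enzyme behind the winner, and calculate replicates from its 48-hour signal and scatter.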